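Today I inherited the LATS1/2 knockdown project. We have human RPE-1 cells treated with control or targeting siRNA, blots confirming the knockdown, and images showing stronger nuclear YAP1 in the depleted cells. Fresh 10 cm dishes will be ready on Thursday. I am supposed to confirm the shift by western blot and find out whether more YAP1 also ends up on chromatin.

The natural first move is standard fractionation, and for the nuclear shift I'll do exactly that, comparing it with matched immunofluorescence. If bright nuclei yield mostly soluble YAP1, I'll suspect leakage during lysis.

Simply washing those nuclei harder won't answer the chromatin question. I could strip YAP1 from both samples and still see perfect H3 bands. For that question, or for a mismatch with imaging, I need to secure the complexes while the cells are intact.

I'll rinse away medium and apply the reducible crosslinker DSP, fresh at 1 mM in 6 mL PBS, for 30 minutes at room temperature. After a 15-minute Tris quench and rinses, I'll extract in detergent buffer with 6 M guanidine to clear background proteins. Then I'll pellet, rinse five times with PBS, sonicate in LDS buffer with DTT, and heat at 70°C for 10 minutes.

Nobody knows why only some labs see major washout, so I want an uncrosslinked dish alongside, plus an actin blot to confirm depletion. Before claiming binding, I'll check whether micrococcal nuclease releases YAP1 from an unreduced pellet.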